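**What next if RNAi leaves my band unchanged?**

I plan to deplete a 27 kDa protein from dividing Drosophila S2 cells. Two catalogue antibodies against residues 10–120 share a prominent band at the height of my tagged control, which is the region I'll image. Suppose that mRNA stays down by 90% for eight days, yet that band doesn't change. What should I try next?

**Best answer**

People will suggest a long-lived protein, but eight days of division should dilute even a stable one.

Look instead at how the band was chosen, using two probes for one region. Checks that aren't independent can agree regardless of the truth, as when an antibody "validates" a fluorescent reporter by binding a native fragment left in the reporter itself. Both your antibodies might be seeing another fly protein, making successful RNAi look like failure. That's only a suspicion in flies, but it is testable.

Image the whole lane at longer exposure. A shared off-target can match a standard slowed by its tag, while the real protein runs fainter and lower. Add an antibody against the opposite end and an untagged expression control. Assess each band in equally loaded treated and control lysates. Yours should weaken with every antibody and fit the untagged position; call resistant bands probably nonspecific.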